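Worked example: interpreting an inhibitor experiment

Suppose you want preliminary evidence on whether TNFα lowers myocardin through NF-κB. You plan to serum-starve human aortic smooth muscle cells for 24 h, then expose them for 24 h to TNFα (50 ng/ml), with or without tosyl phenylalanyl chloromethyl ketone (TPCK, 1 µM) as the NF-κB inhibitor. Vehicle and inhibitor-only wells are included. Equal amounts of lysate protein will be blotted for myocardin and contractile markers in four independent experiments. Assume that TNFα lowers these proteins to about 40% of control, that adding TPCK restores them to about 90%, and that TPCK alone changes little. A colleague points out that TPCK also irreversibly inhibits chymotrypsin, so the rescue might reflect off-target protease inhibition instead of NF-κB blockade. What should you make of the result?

I first ask whether the proposed off-target is present. TPCK does inactivate chymotrypsin, but that is a pancreatic digestive enzyme, and I would not expect a meaningful amount in serum-starved aortic smooth muscle cultures.

A fairer version of the objection is that TPCK might inhibit another protease that degrades these proteins. Recovery from 40% to 90% removes about five-sixths of the loss, so that inhibition would have to be substantial. The proteasome has chymotrypsin-like activity, but TPCK is a poor inhibitor of it at 1 µM. A general block of protein turnover should also tend to raise levels in the inhibitor-only wells, which barely change. A TNFα-induced protease remains possible, but nothing here points to one.

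I also wonder how fully NF-κB is blocked, since TPCK is often used at ten or more times this concentration and reacts with thiols on several proteins. The low dose limits indiscriminate effects, but these blots do not directly show pathway inhibition. That matters for proving the mechanism more than for a first indication, especially as TNFα is a strong NF-κB activator and the rescue is what that hypothesis predicts.

I would take the result as reasonable preliminary evidence that TNFα lowers myocardin and contractile markers through NF-κB, and the chymotrypsin objection does not overturn it. To make the claim firm, I would next confirm that 1 µM TPCK reduces p65 nuclear entry and reproduce the rescue with p65 knockdown or a nondegradable IκBα.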